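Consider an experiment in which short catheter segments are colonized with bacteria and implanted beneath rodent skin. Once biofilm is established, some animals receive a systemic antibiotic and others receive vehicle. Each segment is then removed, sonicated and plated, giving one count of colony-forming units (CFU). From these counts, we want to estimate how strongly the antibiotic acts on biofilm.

The customary choice is whole tubing, which confounds drug activity with drug access. The lumen carries no flow and becomes blocked by tissue and immune cells, probably sheltering its bacteria until sonication releases them.

Let a control segment carry N bacteria, with a fraction f sheltered. Suppose treatment leaves those untouched and reduces the rest to a fraction s. Then:

Treated count = N[f + (1 − f)s]

Log reduction = −log10[f + (1 − f)s]

Even when s is zero, the reduction cannot exceed −log10(f). If half were sheltered, a perfect drug would achieve only 0.3 log. Adding animals cannot raise that ceiling.

We must therefore shrink f. Cut each segment lengthwise before inoculation, then implant it with the opened lumen downward, touching tissue, in every group. As f approaches zero, the reduction approaches −log10(s), the activity against exposed biofilm. Estimate it by averaging log10 CFU within each animal and subtracting the treated mean from the control mean.

Actual sheltering is poorly quantified and may be slight for some drugs. Running whole and opened segments together tests it for yours.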